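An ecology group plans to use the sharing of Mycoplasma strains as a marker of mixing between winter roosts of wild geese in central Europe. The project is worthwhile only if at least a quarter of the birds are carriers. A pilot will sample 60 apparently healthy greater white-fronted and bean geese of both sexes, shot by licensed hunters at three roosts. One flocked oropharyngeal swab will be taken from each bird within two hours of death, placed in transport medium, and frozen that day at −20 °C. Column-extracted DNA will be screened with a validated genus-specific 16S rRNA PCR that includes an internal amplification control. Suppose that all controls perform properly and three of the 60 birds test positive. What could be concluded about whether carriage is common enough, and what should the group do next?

Three of 60 is 5%, with an exact 95% confidence interval of roughly 1–14%. If a quarter of the birds were detectably positive, you would expect 60 × 0.25 = 15, so chance is a poor explanation. Clustering by roost or family would widen the interval, but the larger question is how many carriers a throat swab finds.

Inhibition and assay failure are covered by the controls and validation. Prompt sampling and freezing should preserve DNA, and PCR does not need living organisms. Healthy birds of both sexes are also the appropriate population for a study of carriage.

None of this shows that you swabbed the right site. Several goose mycoplasmas, including M. anserisalpingitidis and M. cloacale, inhabit the cloaca and genital tract, including the phallus. They can also occur in the airways, but a bird colonised only at the vent would test negative with perfect controls.

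Could that close the gap? With true carriage of 25%, your result would imply that throat swabs detect 5/25, or one carrier in five. Using the upper confidence limit, detection of 14/25, a little over half, would suffice. If you assume 80% detection instead, carriage is at most about 14/0.8, or 18%. The decision therefore turns on a sensitivity that this pilot has not measured.

You could conclude that detectable oropharyngeal carriage is very probably below a quarter at these roosts, but overall carriage remains unresolved. Before abandoning the project, sample about 60 more birds with paired oropharyngeal and cloacal swabs, including the phallus in males, and judge the threshold on birds positive at any site. If the pilot has not started, add those swabs now. I think they will probably reveal more carriers, though I cannot say whether they will bring you to a quarter.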